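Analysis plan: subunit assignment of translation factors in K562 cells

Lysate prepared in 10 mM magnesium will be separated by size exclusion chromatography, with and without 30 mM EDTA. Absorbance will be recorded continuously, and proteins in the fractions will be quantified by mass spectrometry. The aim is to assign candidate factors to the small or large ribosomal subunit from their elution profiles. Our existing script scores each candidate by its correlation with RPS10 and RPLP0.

Each elution profile is produced by the particles that carry a protein at the time of separation. EDTA changes those particles by loosening rRNA and releasing some ribosomal proteins. At 30 mM, it appears to remove nearly all RPS10 from the human small subunit and some RPLP0 from the large one. The existing script could thus score unrelated, late-eluting proteins as small-subunit partners while missing real ones. We will use rRNA profiles as the references instead.

1. Collection will cover the entire elution for both matched samples, including the late fractions where released proteins are expected.

2. Each fraction will supply an RNA aliquot and a protein aliquot. Absorbance and 18S and 28S rRNA will define subunit windows independently for each condition, since EDTA-treated subunits are less compact and emerge slightly earlier.

3. Proteins will be measured in all fractions and in input. RPS10 will serve as a marker only for untreated runs. Another protein will qualify for treated runs only if it follows its rRNA in our buffer. RPL5 will not be presumed to qualify, because the 5S RNP also detaches.

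4. Every intensity will be divided by the share of the fraction analyzed. Release will equal the summed corrected intensity in late fractions lacking the corresponding rRNA, divided by the sum over all fractions.

5. A treated run will be accepted if polysomes and 80S ribosomes are lost while rRNA stays intact. Because peptides can come from fragments, immunoblots will check that late-eluting proteins are full length.

6. Candidates that track an rRNA will be provisionally assigned to that subunit. Those that shift late will be reported as unresolved, as this shift does not rule out binding.

The expectation for RPS10 derives from qualitative blots of one cell line at one EDTA concentration, so step 4 will test it here. Late elution will not be taken as proof that a protein has no partners.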